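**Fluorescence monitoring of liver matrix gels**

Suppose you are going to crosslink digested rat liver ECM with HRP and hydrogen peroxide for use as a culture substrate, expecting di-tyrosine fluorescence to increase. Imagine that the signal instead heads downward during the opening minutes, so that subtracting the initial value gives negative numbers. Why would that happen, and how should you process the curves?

Pepsin-digested bovine meniscus does this, fading for approximately ten minutes and then rising slightly. Extra peroxide deepens the fade, while omitting HRP leaves only a slight decline. Oxidation of the matrix's own fluorophores is one candidate explanation; turbidity, bubbles and light-absorbing products are others. The effect is not established for liver.

1. Set up liver-only triplicates with both reagents, controls with water substituted for peroxide, and silk. Silk confirms reagent activity.
2. Measure before addition, directly afterward and every 2 minutes for 30 minutes, so you catch the lowest point.
3. Look for treated wells falling below controls by more than replicate scatter. This confirms a dip without explaining it.
4. If they do, subtract their minimum and log the drop separately, because initial values and peroxide-free controls miss the loss. This procedure excludes early crosslinking and still awaits an accuracy comparison with ordinary subtraction.
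5. If they do not, and silk rises, subtract the initial value to preserve early signal.
6. Compare any silk blend, zeroed at its first reading, with its summed component curves, since additivity cannot be assumed.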